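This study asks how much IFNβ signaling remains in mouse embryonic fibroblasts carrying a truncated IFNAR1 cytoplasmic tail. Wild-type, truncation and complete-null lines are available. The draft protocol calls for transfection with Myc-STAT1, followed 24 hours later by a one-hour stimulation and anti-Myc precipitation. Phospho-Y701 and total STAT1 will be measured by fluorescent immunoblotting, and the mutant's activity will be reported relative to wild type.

The primary endpoint will be moved to endogenous STAT1 in untransfected cultures. Transient overexpression can cause receptor-independent Y701 phosphorylation, which would survive Myc precipitation and could be misreported as residual activity of the truncated receptor.

For every genotype and replicate, R will equal phospho-Y701 divided by total STAT1, and induction will equal stimulated R divided by unstimulated R. Where baseline signal is undetectable, both R values will be reported instead.

Myc-STAT1 results will be admitted only after a pilot, because support for this artifact is largely qualitative and some systems, for unidentified reasons, do not show it. The pilot will test decreasing plasmid amounts in wild-type and null cells, with and without IFNβ, beside empty-vector and untransfected cultures. Input blots will be used to assess expression.

An acceptable condition must give clear wild-type induction, with little signal and no induction in null cells. Dose-dependent signal in null cells will suggest overexpression, whereas empty-vector signal confined to wild type will suggest secreted interferon. If reducing expression fails to give an acceptable condition, the tagged assay will be dropped.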